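Chemical extraction is meant to measure the new minerals in weathered rock, after subtracting the yield from fresh rock. But crushing probably gives fresh rock reactive surfaces that weathering removes, so too much gets subtracted.

Immunologists likewise subtract cell movement in evenly distributed attractant from movement in a gradient. Yet control cells can drift too, possibly because the gel binds attractant and creates a gradient. Both references contribute something of their own.

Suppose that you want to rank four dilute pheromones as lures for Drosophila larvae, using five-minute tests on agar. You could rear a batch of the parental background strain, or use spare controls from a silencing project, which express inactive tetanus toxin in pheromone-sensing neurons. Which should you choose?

The spare controls, like the crushed rock and the dosed gel, have undergone a treatment, and any effect it has will pass unnoticed into your figures. Here it could lower the scores, leading you to discard a useful lure.

We recommend the background strain. Inactive toxin cannot block synapses by cleavage, but it can still leave attraction partway between normal and silenced levels, possibly through indirect toxicity. The shortfall may differ between stimuli, so even the ranking could change. Run dose-response curves in larvae expressing neither form of toxin, with plates as replicates. If you also test the spares, label their scores by genotype and state that normal attraction may be higher.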